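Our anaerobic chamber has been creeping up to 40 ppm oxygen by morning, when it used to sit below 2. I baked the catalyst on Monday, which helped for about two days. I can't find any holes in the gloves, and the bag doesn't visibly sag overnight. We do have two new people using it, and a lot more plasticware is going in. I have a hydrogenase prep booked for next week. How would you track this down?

My best bet is that the extra plastic and airlock traffic are bringing in oxygen and depleting your hydrogen. Plastic outgasses for days, and removing that oxygen wets the catalyst, which would explain why baking helped only briefly.

1. Check hydrogen today, since the catalyst needs it to work. Exchange the atmosphere with your usual mix to restore about 2.5 to 3%, staying below 4%, and confirm that the cylinder is correct and the fans run.
2. Rebake the catalyst and renew the desiccant.
3. Remove recently added plastic, close the chamber to users overnight, and log both gases. If oxygen stays low, blame supplies or technique.
4. Watch both newcomers use the airlock, looking for shortened cycles, sealed bags and undegassed liquids. Bring plastic in unwrapped, in small batches, at least 48 hours before use.
5. If oxygen still climbs and hydrogen falls quickly, check cuffs, door gaskets and feedthroughs with a hydrogen sniffer, since small leaks needn't cause sagging. If hydrogen holds steady, replace the catalyst, because baking may not reverse poisoning by sulfide or thiols.

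Load the hydrogenase supplies straight after the overnight test, and look for two consecutive mornings below 2 ppm before breaking cells. Otherwise, keep the pellets frozen or borrow a chamber. If your enzyme tolerates it, 2 mM fresh dithionite in the buffers is useful insurance.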